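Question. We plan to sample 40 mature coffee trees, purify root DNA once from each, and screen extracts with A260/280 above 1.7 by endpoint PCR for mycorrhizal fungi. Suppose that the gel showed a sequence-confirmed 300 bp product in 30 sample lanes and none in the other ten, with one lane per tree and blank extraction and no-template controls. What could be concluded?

Model answer. Reagent contamination is the obvious concern, but the blank controls argue against it. The design also places a fixed threshold ahead of the assay, which can hide true cases that lack the required property. With coffee roots this is a real possibility: soil-kit extracts with ratios near 1.1 can amplify, so discarding them loses positives.

That loss requires something to have been discarded. Here 30 lanes plus ten account for all 40 trees, so the threshold removed nobody and cannot have shaped the sample.

The gel can therefore be read in the ordinary way, with no rejects to revisit. Report that mycorrhizal DNA was detected in 75% of the sampled trees, and list the other ten as not detected.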